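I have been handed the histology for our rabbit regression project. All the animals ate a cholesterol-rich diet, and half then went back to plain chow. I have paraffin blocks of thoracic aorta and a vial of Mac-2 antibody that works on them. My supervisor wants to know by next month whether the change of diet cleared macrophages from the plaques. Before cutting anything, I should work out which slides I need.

My stain has to detect macrophages equally well on both diets, and Mac-2 probably won't. Its target, galectin-3, marks only a subset, and that share rises after cholesterol withdrawal. My chow rabbits could lose macrophages and still show as much staining as the others.

So I need RAM11 for the total. I'll pair it with galectin-3 and a nuclear counterstain, using adjacent sections if the antibodies clash, and count across the whole plaque in three to five sections per rabbit. For each animal, f will be the double-positive cells divided by all RAM11-positive cells. RAM11 answers my supervisor's question, while f gets its own graph as a measure of phenotype.

As a check, the chow-to-cholesterol ratio for RAM11 should be near the Mac-2 ratio multiplied by f(cholesterol)/f(chow). Agreement will be loose if I mix areas with counts. I must measure f myself, since published estimates rest on few animals and may depend on antibody and artery.

Before calling these plaques more stable, I'll also need collagen, smooth muscle and necrotic core measurements.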